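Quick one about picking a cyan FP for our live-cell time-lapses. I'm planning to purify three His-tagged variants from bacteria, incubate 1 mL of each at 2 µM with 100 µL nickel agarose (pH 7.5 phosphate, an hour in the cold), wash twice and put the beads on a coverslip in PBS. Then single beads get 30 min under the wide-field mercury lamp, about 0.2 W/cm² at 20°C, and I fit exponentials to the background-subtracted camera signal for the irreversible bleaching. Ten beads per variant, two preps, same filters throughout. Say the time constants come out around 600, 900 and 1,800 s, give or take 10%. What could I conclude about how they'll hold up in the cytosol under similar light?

During the hour in the cold, each protein is caught by a flexible terminal tag while its chromophore stays enclosed in the folded barrel. Washing and mounting leave it hydrated, aerated and near cytosolic pH. Tethering could conceivably change its bleaching through nearby nickel or crowding, but agarose is mostly water, and 2 nmol on 100 µL of resin averages only 20 µM, comparable to expression in cells. Absorbance across a bead is roughly 0.01, so the molecules barely shade one another, and oxygen diffuses in within seconds. Attachment would have to favour one similarly tagged barrel by 1.5-fold to erase even the smallest gap, which is unlikely.

When the lamp comes on, each molecule is excited roughly tens of times per second, with negligible heating. Some cyan proteins enter a reversible dark state, which could be mistaken for destruction. That population usually settles within seconds to tens of seconds, so fitting any initial dip separately leaves the slow, irreversible loss over the following minutes.

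In the cytosol, the same molecule would meet reductants, somewhat less oxygen and perhaps 37°C. These can shift absolute rates, but the chromophore's immediate surroundings are still its own barrel, and similar illumination keeps it in the same photochemical regime. The protein measured on the bead is therefore a good stand-in for the one in the cell.

The reasonable conclusion is that the ranking will carry over, with the 1,800 s variant lasting roughly twice as long as the 900 s variant and three times as long as the 600 s variant. The gaps comfortably exceed the 10% uncertainty. Cytosolic time constants should be broadly similar, roughly 10, 15 and 30 minutes of cumulative exposure, and at comparable brightness the 1,800 s variant is the one to choose.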